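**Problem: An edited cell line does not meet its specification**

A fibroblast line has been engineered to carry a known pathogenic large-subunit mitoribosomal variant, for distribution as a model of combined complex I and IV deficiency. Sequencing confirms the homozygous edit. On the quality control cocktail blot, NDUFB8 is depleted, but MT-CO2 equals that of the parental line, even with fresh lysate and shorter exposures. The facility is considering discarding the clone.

**Possible cause:** The release test may be misleading. Despite being made by mitoribosomes, MT-CO2 sometimes holds steady when a severe ribosomal defect has depleted functional complex IV. Documented examples are few, so test the clone directly.

**Remedy:** Hold the stock and measure complex IV activity. Also blot nuclear-encoded COX4, using a different antibody host and fluorescence channel from NDUFB8. Activity under the reference range confirms deficiency regardless of MT-CO2, and repeatedly weak COX4 indicates reduced abundance. Conclude that the clone lacks the complex IV phenotype only if activity and several subunits prove normal.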